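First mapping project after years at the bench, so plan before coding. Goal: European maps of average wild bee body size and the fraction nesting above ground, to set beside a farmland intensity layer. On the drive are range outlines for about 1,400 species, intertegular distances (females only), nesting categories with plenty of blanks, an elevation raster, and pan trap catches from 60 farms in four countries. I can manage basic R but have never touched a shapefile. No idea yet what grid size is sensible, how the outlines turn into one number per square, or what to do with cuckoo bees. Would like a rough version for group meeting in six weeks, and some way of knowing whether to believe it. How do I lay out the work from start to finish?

Build everything around one table of which species occur in which squares. I'd use a 50 km equal-area grid (EPSG:3035) and repeat at 100 km, since outlines rarely support finer detail.

Spend week one matching species names across files and learning sf and terra from the free book Geocomputation with R. Exclude cuckoos from the main maps, because their nesting and size follow their hosts, and drop honeybees. Female measurements are standard. Fill nesting blanks from the genus only where it is consistent, and flag those guesses.

In week two, take one genus all the way to a map. Read the outlines with st_read, repair them with st_make_valid, project with st_transform, and count a species present where its outline covers a square's centre. Give tiny ranges at least one square. Skip elevation unless you have species' altitude limits.

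Run everything in week three. For each square, calculate mean log intertegular distance and the fraction nesting above ground among species with known nesting. Weight species equally, since rough abundance estimates can add more error than they remove. Map richness and trait coverage too, greying out squares below, say, 20 species or 70% coverage.

Week four is the test. Calculate the same measures from each farm's species list and plot them against the map, overall and within countries, pooling farms that share a square. Expect flatter gradients on the map, plus an offset, as pan traps tend to undersample large bees. Then weight the catches by abundance to see whether the map also describes the typical individual. It may if abundance is unrelated to size and nesting, so check log catch against both within each farm.

In week five, rerun without bumblebees and without guessed nesting, and average farmland intensity onto your grid. Trust patterns that survive these changes and rank the farms sensibly. Keep week six for figures and overruns.

When presenting, remember that outlines mostly reflect climate and biogeography and barely register local losses, so your farm catches are the stronger test of farming effects.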